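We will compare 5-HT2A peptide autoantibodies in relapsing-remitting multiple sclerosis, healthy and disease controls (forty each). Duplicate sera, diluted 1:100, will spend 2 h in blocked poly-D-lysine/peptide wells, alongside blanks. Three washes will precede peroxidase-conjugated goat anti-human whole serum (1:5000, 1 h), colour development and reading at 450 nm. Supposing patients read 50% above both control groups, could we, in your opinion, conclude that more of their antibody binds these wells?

The obvious reading is that more patient antibody binds the wells. Forty people per group is a reasonable sample, all sera receive the same dilution and incubation, and the disease controls help distinguish multiple sclerosis from illness in general. With ordinary scatter, a 50% increase could well be a real difference in signal.

The difficulty is what produces that signal. A conjugate described as anti-human whole serum is raised against serum proteins collectively. It recognises immunoglobulins, but also albumin, transferrin, complement components and many others, so any of these left in a well can generate colour.

That matters on this surface. Serum diluted 1:100 still contains roughly 700 µg/mL protein, most of it not antibody, while a well needs to retain only nanograms to give a signal. Positively charged poly-D-lysine attracts the many serum proteins that are negatively charged at neutral pH, and blocking and three washes will not reliably exclude them all. Their contribution could rival or exceed that of a scarce autoantibody. It also need not be equal across groups, because inflammation, treatment and sample handling can change complement, acute-phase proteins and lipoproteins. The disease controls would cover only those changes they happen to share with the patients, and serum-free blanks would reveal none of this binding.

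To measure antibody, replace the conjugate with an affinity-purified anti-human IgG specific for the Fc region, adding a separate IgM-specific reagent if that class is of interest. If you then want to claim recognition of the receptor peptide, also run each serum on blocked poly-D-lysine wells without peptide and check that soluble peptide competes away the excess signal.

As designed, the result would indicate that more serum-derived material is detected in the patients' wells. That material might be antibody, but you could not conclude so until the difference persisted with an immunoglobulin-specific conjugate.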